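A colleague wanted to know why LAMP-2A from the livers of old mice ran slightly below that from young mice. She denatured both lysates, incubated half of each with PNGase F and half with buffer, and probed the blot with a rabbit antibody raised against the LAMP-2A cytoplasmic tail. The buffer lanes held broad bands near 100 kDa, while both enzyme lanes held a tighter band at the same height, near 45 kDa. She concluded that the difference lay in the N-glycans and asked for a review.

The usual approach is to strip the N-glycans and look for convergence, and its flaw is that the antibody may stop binding. Clone GL2A7 can leave a blank lane after mouse LAMP-2 is treated with PNGase F, although labs report mixed results and its users should check against a mock digest. Her antibody, however, recognizes the cytoplasmic tail, which carries no glycans for the enzyme to remove. Her reading therefore stands. Bands that differ before digestion and converge afterward indicate different N-glycosylation, and she can report that without changing antibodies.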